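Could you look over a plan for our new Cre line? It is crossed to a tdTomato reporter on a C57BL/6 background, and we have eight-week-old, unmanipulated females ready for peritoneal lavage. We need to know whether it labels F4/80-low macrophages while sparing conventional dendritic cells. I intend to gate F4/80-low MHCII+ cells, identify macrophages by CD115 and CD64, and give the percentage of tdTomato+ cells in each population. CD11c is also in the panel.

Add an intracellular RELMα stain and use it to divide the F4/80-low MHCII+ CD115+ CD11c+ cells before scoring tdTomato. That gate holds both monocyte-derived macrophages and probable dendritic cells, and CD64 cannot tell them apart, so pooling them could make a selective Cre look patchy or hide labeling outside macrophages.

Fix and permeabilize after surface staining, and place the RELMα cutoff using a fluorescence-minus-one tube. Score RELMα+ double positives with the CD115+ CD11c− macrophages. Give the RELMα− double positives their own labeling percentage, as probable dendritic cells, alongside the CD115− CD11c+ dendritic cells.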